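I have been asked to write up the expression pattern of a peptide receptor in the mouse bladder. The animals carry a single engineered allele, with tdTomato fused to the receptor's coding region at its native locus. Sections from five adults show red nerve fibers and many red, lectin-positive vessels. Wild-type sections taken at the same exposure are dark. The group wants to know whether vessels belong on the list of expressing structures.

Red bladder vessels would worry me in an Ai65F cross. That reporter has its own promoter and can label visceral vessels without Flp, so I would need reporter-only bladders before believing them. These mice, however, make tdTomato as part of the receptor itself. There is no separate reporter promoter or stop cassette, and the dark wild-type sections already address autofluorescence. I can read the signal in the usual way. I will check in optical sections which vessel wall cells are red, score each animal, and list both vessels and nerves as receptor-positive.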